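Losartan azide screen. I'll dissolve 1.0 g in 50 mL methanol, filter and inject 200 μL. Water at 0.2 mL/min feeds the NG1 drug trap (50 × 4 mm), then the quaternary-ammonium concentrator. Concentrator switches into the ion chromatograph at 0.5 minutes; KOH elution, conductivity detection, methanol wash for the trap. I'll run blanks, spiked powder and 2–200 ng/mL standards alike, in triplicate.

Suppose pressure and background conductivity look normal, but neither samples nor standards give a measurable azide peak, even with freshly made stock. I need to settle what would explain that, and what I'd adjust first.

Losing the standards as well as the samples points to something they share, so extraction from the powder is not the main suspect. Fresh stock argues against degradation, and normal pressure and background make a blockage or gross suppressor failure unlikely.

One possibility is protonation. Hydrazoic acid has a pKa near 4.7, and the neutral form could linger on the NG1 or respond poorly after suppression. At these trace concentrations in unacidified water, though, much of the azide stays ionized. Your top standard delivers 40 ng, which should be easy to see, so the loss would have to be almost complete.

The transfer timing is a much larger problem. At 0.2 mL/min, only 100 μL of water has moved by 0.5 minutes, which is half your injection volume. A 50 × 4 mm trap has an empty volume of 0.63 mL and holds roughly 0.3–0.45 mL of liquid. Even unretained azide would only start emerging at roughly 1.5–2 minutes, and the end of the plug would follow a minute later, plus tubing delay and dispersion. By then the concentrator has left the loading path, and the azide goes to waste.

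The likeliest explanation is therefore that the concentrator switches before any azide reaches it, and I would delay that switch first. Start at about 5 minutes, then run the 200 ng/mL standard at 3, 4, 5, 6 and 8 minutes and choose a time just inside the peak-area plateau. Delay the methanol wash too, so that it starts only after the concentrator has left the trap's flow path. Confirm the window with spiked powder, since each injection puts 4 mg of drug on the trap and longer loading could allow breakthrough. If there is still no peak, inject an aqueous standard directly onto the analytical column to separate a plumbing fault from a detection fault.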